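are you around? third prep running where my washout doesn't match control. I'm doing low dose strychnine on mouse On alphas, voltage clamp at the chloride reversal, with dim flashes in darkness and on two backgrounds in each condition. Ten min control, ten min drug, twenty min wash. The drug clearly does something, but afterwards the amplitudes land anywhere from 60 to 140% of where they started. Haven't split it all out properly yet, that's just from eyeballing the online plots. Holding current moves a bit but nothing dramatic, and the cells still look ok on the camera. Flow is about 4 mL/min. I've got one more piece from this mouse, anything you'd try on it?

I'd run the last piece as a sham, with the same timing and flashes, switching to a second reservoir of control solution. Landing on both sides of baseline looks more like drift than lingering strychnine, which should leave you consistently on the drug side.

My first suspect is series resistance, which can change a lot without showing in the holding current or on the camera. It scales these large currents and shifts the real voltage away from the chloride reversal, letting inhibition in. Put a 5 mV step on every sweep, aim for under about 15 megohms with consistent compensation, and distrust runs that change by more than 20%. Gentle suction may reopen access if it creeps up.

Next is drifting sensitivity or incomplete recovery from the backgrounds. Wait about five minutes after break-in, and start only when a dim test flash holds within about 10% for several minutes. Keep the background order and dark recovery time identical in each condition, and check that temperature and flow hold when you switch reservoirs.

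While the piece settles, split the three earlier runs by background and plot amplitude against time, with series resistance if you saved it. If everything scales together and tracks resistance, it's access. If mainly the dark responses move, suspect adaptation or stray light. Even dim backgrounds can alter later dark gain in primate On parasol cells. Mouse may differ, but if only the dark responses shift in your sham, judge washout on your dimmer background instead. If responses are still creeping back from the drug level at twenty minutes, it's slow washout, which is common with strychnine. In that case, wash for 30 to 40 minutes, and use 6 to 8 mL/min throughout if your recordings tolerate it.

If the sham holds and the cell is still good, add strychnine then, so you get both from one cell. If it wanders just as much, you've measured the drift your drug effect has to beat. You can then compare the last few minutes of control with the early drug plateau, against shams at matching times, without needing full reversal. Keep to one application per piece.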